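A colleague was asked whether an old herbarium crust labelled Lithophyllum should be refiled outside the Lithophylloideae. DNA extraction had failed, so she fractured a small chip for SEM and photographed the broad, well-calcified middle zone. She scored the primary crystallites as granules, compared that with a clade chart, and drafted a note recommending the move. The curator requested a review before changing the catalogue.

These images do not justify refiling. They show perithallus, where Lithophyllum's rhomboidal plates often appear as irregular grains. She should return to the chip and score the hypothallus, either along the base or above a buried conceptacle, examining the outermost walls between filaments face-on in several cells. Rhomboids there, with radial secondary rods, would support the present placement. If neither hypothallus nor clear epithallial or meristem plates can be found, the shape remains undetermined. Because this tissue preference has a mixed record across labs, she should verify it on sequenced material first.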